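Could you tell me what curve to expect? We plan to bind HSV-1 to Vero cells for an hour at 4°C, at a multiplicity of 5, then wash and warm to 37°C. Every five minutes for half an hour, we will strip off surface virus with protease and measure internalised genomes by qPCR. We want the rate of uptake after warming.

You are using a shared start to time a later event, which misleads whenever a variable wait lies between the two. HSV-1 gene expression has that problem. Its onset scatters over hours, probably in large part because of delays inside the nucleus, so tighter entry does little. People timing expression do better with a shift to 39°C and a multiplicity near 20.

For those delays to matter, though, the measured event has to come after them. Your genomes count as soon as they are sheltered from protease, which requires no nuclear step. Any variation in entry is part of the rate you want.

Expect protected genomes to rise and then begin to level off. Go ahead at 37°C and a multiplicity of 5.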